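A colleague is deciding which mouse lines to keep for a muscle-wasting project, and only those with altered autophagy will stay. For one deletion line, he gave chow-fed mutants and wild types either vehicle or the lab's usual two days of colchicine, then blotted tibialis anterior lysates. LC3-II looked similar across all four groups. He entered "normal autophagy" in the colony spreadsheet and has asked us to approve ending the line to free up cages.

Keep the line for now. The treated wild types were the positive control, and they accumulated no LC3-II, so this experiment could have missed a real defect. The entry should read "basal flux unresolved."

Colchicine alone is normally sufficient in fed animals, but experience varies between laboratories. He should verify it locally with a wild-type pilot, giving vehicle or 0.4 mg/kg intraperitoneally at 0 and 24 hours and harvesting at 48. Escalating to 0.6 mg/kg risks killing the animals.

If LC3-II clearly increases, he can repeat the fed comparison, sized from the pilot's variance. Otherwise, or if the project concerns induced autophagy, each genotype also needs vehicle and colchicine groups fasted during treatment. This requires explicit approval, free water and close monitoring, because weight loss can approach 20% over 48 hours. He should establish the briefest fast that yields accumulation.

Within each diet, he should calculate colchicine-minus-vehicle differences in mean normalized LC3-II and test the genotype-by-colchicine interaction. A fasted difference would justify keeping the line for altered induced flux. The cage decision must wait for a working positive control.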